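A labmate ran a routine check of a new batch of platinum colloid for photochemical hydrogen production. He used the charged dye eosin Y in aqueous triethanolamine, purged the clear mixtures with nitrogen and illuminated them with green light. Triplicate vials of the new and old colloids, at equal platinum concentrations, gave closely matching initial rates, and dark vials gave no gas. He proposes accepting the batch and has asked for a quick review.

His conclusion is sound. Dissolved dye is a problem when the sensitiser is a flexible cation that needs aggregation to become reactive. In that case, concentrated ascorbate can suppress activity by keeping it in solution, and iodide should be added to assemble it. Eosin Y, however, is an anionic dye with a rigid core that works as individual dissolved molecules, so clear mixtures are expected and no assembly step is needed. Matched initial rates with clean dark controls are the usual basis for this check. He can accept the colloid for this assay.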